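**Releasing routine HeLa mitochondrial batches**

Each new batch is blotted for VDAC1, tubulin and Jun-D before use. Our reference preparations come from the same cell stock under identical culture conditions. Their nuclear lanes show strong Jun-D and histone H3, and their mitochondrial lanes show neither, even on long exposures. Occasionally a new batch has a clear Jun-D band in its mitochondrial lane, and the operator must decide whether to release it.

Treat the band as nuclear carryover. Jun-D is unsuitable as a marker where mitochondria contain it themselves, as in HepG2. Our H3-negative reference mitochondria have no detectable Jun-D, so the ordinary interpretation holds for this stock.

1. Hold the batch and resuspend it gently, because rough handling breaks nuclei into fragments that are harder to remove.
2. Centrifuge at about 720 × g for 7 minutes. This brings down nuclei while most mitochondria stay suspended.
3. Collect the top 70% of the liquid, since pipetting lower risks disturbing the nuclear pellet.
4. Centrifuge that portion at 10,000 × g for 12 minutes to recover the mitochondria.
5. Repeat the usual blot with 20 µg per lane so that the signals are comparable. Include the nuclear fraction to show that Jun-D detection worked.
6. Release the batch once Jun-D matches the reference, VDAC1 is enriched and tubulin is faint. Otherwise, remake it with fewer homogenizer strokes to limit nuclear breakage.

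The reference applies to these cells and conditions. If either changes, check Jun-D against H3 again.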